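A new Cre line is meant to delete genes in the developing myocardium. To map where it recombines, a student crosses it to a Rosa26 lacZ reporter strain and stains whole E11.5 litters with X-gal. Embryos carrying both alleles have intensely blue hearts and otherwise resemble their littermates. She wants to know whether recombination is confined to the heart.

Recombined cells deposit blue product wherever they lie, but a photograph records only what shows from outside. The liver is blood-coloured and tucked beneath the heart, which probably lets its signal pass unnoticed. A crisp cardiac pattern therefore cannot exclude liver recombination, and even the cleanest embryos need sectioning.

Photograph them first. Because xylene can dissolve the deposit, specify embedding without it. After 70% ethanol, give 20 minutes each in 80%, 95% and three changes of 100% ethanol, then 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol. Avoid xylene on the slides too.

Examine 5 µm sections of heart and liver, both without counterstain and with haematoxylin and eosin. Seek blue within liver cells, including erythroblasts, on at least two sections. The heart should have kept its stain, and a Cre-negative littermate shows the background.

Repeat in independent embryos and report positive/scorable counts by method. Until then, liver recombination is only "not detected in whole mount". This concern rests on limited evidence from enhancer reporters, so let the sections decide for this line.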